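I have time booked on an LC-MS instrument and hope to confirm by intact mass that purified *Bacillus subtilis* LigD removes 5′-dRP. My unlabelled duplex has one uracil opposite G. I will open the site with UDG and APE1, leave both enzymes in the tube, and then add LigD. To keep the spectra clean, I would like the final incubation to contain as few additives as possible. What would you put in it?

Put in Mn²⁺ and dCTP, and clean up the sample afterwards. They are dispensable for lyase chemistry, but without filling the UDG/APE1 gap this LigD releases no detectable dRP. A stripped-down reaction would make active protein look inactive.

The working gel recipe uses 0.64 mM MnCl₂, 10 µM dCTP, 57 nM LigD and 0.53 nM DNA for half an hour at 30°C, and releases around half to two-thirds. That expectation comes from one sequence at those concentrations, so measure your own yield if the instrument requires more DNA. Treat with 100 mM fresh NaBH₄ on ice, then desalt. Look for the reduced dRP-bearing fragment, the dRP-free fragment and the sealed strand, counting the last two as release against a no-LigD sample.

Why should filling matter? Probably LigD needs the upstream 3′ end to sit against the downstream duplex. It is also possible that APE1 covers the site until synthesis dislodges it. Both explanations call for the same mixture, so prepare your samples with metal and nucleotide.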